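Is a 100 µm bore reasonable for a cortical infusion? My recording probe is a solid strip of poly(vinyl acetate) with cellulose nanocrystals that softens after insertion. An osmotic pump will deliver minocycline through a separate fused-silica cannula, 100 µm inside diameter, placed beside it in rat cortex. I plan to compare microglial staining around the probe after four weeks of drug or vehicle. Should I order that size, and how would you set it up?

That size is fine. Width becomes a concern when the fluid runs through a channel molded into the nanocomposite itself. Those channels need heat-pressing on the mold to hold their shape through soaking and bonding, and they are made 50 µm wide for implants because some 100 µm ones collapse in rat cortex. Your drug travels through fused silica, which neither softens in tissue nor has a bonded roof. Halving its bore would just raise its flow resistance sixteenfold.

Use an ordinary cannula procedure:

1. Choose a pump rated for at least four weeks. Calculate the drug concentration by dividing the desired dose per hour by the pump's volume per hour.
2. Confirm that the solution stays dissolved and active at 37 °C for that long. Minocycline degrades in solution, so schedule pump changes if necessary.
3. Cleave the silica squarely and inspect the end for chips under a microscope.
4. Join it to the catheter, flush it, and check that liquid emerges only at the tip. Sterilize the assembly by a method compatible with its parts.
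5. Fill the pump and line aseptically with filtered solution, excluding bubbles. Record the fill volume and prime according to the manufacturer's instructions.
6. Randomize the rats to drug or vehicle. Under your approved surgical protocol, place the cannula at the same depth and distance from the probe in every animal.
7. Anchor it to the skull, leaving slack in the catheter for movement.
8. At the endpoint, inspect the connections and measure the liquid remaining in each pump.
9. Stain matched sections and measure microglial signal against distance from the probe, blind to treatment. Use the animal as the unit of analysis.

Giving both groups identical hardware accounts for the injury caused by the cannula itself. Order the 100 µm tubing and proceed as planned.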